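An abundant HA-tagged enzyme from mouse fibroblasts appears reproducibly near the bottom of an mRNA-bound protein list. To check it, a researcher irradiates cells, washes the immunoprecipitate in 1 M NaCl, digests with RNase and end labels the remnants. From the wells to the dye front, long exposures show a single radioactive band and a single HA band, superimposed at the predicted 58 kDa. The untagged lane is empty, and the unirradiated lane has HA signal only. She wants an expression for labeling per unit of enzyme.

Divide the background-subtracted radioactivity at 58 kDa by the HA signal there, measured on an unsaturated exposure. This ordinary ratio follows from how the bands arise.

Suppose that form i of the enzyme is recovered in amount P(i), that a fraction c(i) carries crosslinked RNA, and that this RNA is labeled with efficiency e(i). Its radioactivity R(i) is proportional to P(i) × c(i) × e(i), while its tag signal T(i) is proportional to P(i). Hence R(i)/T(i) is proportional to c(i) × e(i).

Now let the only labeled form make up a fraction f of the recovered enzyme. Total tag signal is T(i)/f, so dividing by that total gives f × R(i)/T(i). When a rare binding form migrates apart from the bulk, pooling therefore understates its labeling, and reading only the predicted position misses it.

Here, long exposures of the entire lane place both signals in one full-length band. At the gel's resolution, f equals 1 and the two calculations agree. Report the single ratio as evidence of crosslinking, remembering that it includes e and so does not measure occupancy.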